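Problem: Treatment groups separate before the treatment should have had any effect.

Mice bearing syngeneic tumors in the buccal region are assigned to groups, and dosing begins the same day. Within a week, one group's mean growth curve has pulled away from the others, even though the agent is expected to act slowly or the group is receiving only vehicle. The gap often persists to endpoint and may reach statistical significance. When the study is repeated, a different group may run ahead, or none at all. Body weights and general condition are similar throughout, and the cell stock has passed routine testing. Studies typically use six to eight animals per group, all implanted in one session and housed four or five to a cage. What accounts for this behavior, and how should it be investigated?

Most likely the groups differed before dosing. Matched caliper volumes can conceal this because early cheek readings are largely normal tissue and swelling, and 100 mm³ can mean a real mass or almost none. With six to eight mice, a few larger or faster tumors can carry a mean, and if groups are filled cage by cage, treatment also becomes confounded with injection order. Cells settle and lose viability during a session, and injection depth drifts.

Shared cage effects, such as microbiota or fighting, come next, and they inflate significance when cagemates are analyzed as independent. Unblinded measurement or different handling is the third possibility. A real vehicle effect is unlikely when the leading group changes.

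Plot individual log volumes from existing studies, labeled by cage, injection order and measurer. A trend with order implicates the inoculum, clustering by cage suggests housing, and one or two outliers suggest chance. Curves that run parallel once tumors are large indicate a head start. Have someone remeasure current animals blind.

Next time, keep cells on ice, remix before each injection, use fresh aliquots and rotate injections across cages. Image before allocation, for example by CT with automated subtraction of the healthy side, enroll only confirmed tumors, and randomize by imaged volume within cages. Measure blind to group and previous values. Analyze growth rates with imaged baseline and cage in the model. Without imaging, randomize within cages on a fixed day and compare later absolute volumes rather than fold-change. If treatments cannot share cages, use more cages with fewer mice. Should separation persist, run dummy allocations on untreated animals' data to see how often it arises by chance, and size the study accordingly.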